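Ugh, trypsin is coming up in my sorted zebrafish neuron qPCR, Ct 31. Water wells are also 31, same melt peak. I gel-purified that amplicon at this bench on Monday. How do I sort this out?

That's almost certainly carryover from Monday's amplicon, so this run can't tell you whether your neurons express trypsin.

1. Discard the opened water, master mix and working primers, and reorder the primer stocks if they were opened there.
2. Clean the bench, racks and pipette exteriors with fresh 10% bleach for ten minutes, then rinse. Ethanol won't destroy DNA.
3. Set up elsewhere with filter tips and pipettes that have never handled PCR product, and run six water wells.
4. Once those are blank, rerun the samples with no-RT controls. If they stay positive, remake the cDNA before believing it, since it may be contaminated too.

If the water still amplifies, switch to primers outside the old amplicon. Keep gel work away from your setup area from now on.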